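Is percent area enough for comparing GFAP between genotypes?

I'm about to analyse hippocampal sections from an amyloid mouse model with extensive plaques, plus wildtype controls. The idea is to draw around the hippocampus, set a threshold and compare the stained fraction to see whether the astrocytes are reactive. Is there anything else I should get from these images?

That fraction comes from pooling all stained pixels, whether they belong to scattered fine processes or dense patches. With many plaques, the pooled figure can be lower than wildtype even while large patches cover more ground, so you could miss focal astrogliosis. Results aren't consistent across labs, and the total often rises, so see which way yours goes.

Stain the genotypes together, analyse blind and keep one threshold throughout. After recording total coverage, use ImageJ's Analyze Particles to discard small objects from the same mask, then record clustered coverage. For 40 µm DAB sections at 10×, discard anything under 1400 µm². Give both numbers per mouse for the hippocampus, dentate gyrus, cornu ammonis and stratum lacunosum-moleculare.

Test 700 and 2800 µm² too, along with three close thresholds. If the direction flips, examine mask overlays before interpreting anything. Controls also have objects that pass the filter, so linking clusters to plaques takes an amyloid co-stain.

If clustered coverage is reliably up while the total is unchanged or down, report the pair as evidence of focal astrogliosis.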